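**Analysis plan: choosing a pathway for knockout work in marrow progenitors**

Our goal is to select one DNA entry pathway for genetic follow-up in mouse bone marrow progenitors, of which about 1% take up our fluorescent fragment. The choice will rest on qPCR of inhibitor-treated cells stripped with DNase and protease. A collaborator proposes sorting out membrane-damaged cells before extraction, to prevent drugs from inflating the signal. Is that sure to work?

No. Membrane damage has not been shown to cause such increases, and sorting would leave them in place if intact cells took up more DNA or degraded less. Inhibitors can raise the stripped signal about 5- to 30-fold in tumor cells with similarly rare uptake, which is reason to check our progenitors before choosing a target.

1. We will titrate several inhibitors per pathway in the progenitors, with vehicle controls.
2. An impermeant dye will be present during probe exposure, and we will compare treated and vehicle samples by flow cytometry. Bulk qPCR alone could miss complete inhibition if a few percent of other cells gained DNA.
3. If dye-positive cells contain much of the probe, we will first try sorting, lower doses or other drugs, and measure again.
4. If they contain little, analysis will proceed. Any rise in labeling or stripped signal will first prompt imaging of stripped, dye-negative cells to tell binding from entry.

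A large increase that remains unexplained will leave its pathway classed as untested. We will commit knockout work to a route that independent inhibitors reproducibly suppress.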